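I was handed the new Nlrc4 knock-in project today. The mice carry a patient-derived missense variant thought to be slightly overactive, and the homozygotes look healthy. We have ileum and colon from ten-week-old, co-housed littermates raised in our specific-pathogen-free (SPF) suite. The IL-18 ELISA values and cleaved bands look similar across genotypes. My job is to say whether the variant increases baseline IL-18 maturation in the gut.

I should compare the genotypes germ-free, with SPF groups alongside. Commensals drive intestinal IL-18 in every mouse we have sampled, and a small mutant contribution could be lost in it. Sharing cages leaves that background intact. Without microbes, wild-type IL-18 should almost vanish, while IL-18 driven by the variant may stay.

I'll check serum first, since it can differ even under SPF housing. Then I'll request transfer of heterozygous embryos into germ-free foster mothers and intercross the offspring, allowing several months. Sterility needs confirming by culture and 16S PCR.

From four age- and sex-matched groups, I'll freeze flushed, weighed, whole ileum and colon and assay everything together. For each segment, I'll test the interaction: (mutant minus wild type, germ-free) minus (mutant minus wild type, SPF). A positive value supports masking. I also need a stronger 18 kDa band, because our ELISA may count the 24 kDa precursor.

The precedent is narrow, so I'll verify that wild-type levels really fall. The SPF groups also protect me if this variant needs microbial ligands.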